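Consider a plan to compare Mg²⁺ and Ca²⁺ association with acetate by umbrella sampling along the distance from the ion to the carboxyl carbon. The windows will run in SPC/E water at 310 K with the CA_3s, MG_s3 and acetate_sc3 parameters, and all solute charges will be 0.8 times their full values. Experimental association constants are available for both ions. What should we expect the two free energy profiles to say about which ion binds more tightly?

Expect a false preference for Mg²⁺ of about 3 kJ/mol, roughly threefold in the ratio of association constants. At 0.8, this model describes Mg²⁺ acceptably but underbinds Ca²⁺, and unequal errors always enter a difference. The error belongs to the force field, so adding or lengthening windows cannot remove it. Each ion must be calibrated separately.

1. Sample each ion with acetate under production settings, budgeting about 3 μs per condition. Water leaves Mg²⁺ slowly, so bias water coordination as well as distance. Suitable switching radii at 0.8 are 0.275 nm for Mg²⁺ and 0.310 nm for Ca²⁺.

2. Obtain the potential of mean force w(r), with the radial volume term removed and its bulk value set to zero. Integrate over distances below 0.4 nm to get K = (1/V°)∫4πr² exp[−w(r)/RT] dr, where V° = 1.661 nm³. Correct for ionic strength and take ΔG° = −RT ln K.

3. Compare both free energies and their difference with experiment, then extend the integral over solvent-shared pairs and compare again. If agreement depends on the limit, adopt the definition that matches the experiment before refitting.

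4. Raise the factor to 0.85 for the Ca²⁺ system, acetate included, and rerun with a switching radius of 0.3067 nm. With Mg²⁺ left at 0.8, this puts both ions within their experimental ranges.

5. Confirm that bound carboxyl oxygens remain near 0.21 nm from Mg²⁺ and 0.23 nm from Ca²⁺.

The larger factor may reflect charge that Ca²⁺ retains when coordinated by oxygen, or it may just offset errors in ion size or the definition of binding. It is fitted to a broad range, and another water model or ion set calls for a fresh benchmark. For the present calculation, base the comparison on 0.85 for Ca²⁺ and 0.8 for Mg²⁺, and show the uniform result alongside.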